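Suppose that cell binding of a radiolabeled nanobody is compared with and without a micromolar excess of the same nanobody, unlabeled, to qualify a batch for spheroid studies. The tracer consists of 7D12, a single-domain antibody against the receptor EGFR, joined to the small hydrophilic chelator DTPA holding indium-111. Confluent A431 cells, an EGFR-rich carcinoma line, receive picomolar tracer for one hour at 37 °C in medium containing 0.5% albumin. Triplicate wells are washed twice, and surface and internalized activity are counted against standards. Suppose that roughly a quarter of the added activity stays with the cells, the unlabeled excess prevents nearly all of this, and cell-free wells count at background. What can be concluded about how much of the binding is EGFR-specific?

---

Competition by unlabeled 7D12 shows that the tracer occupies a limited number of sites that recognize the nanobody. Whether those sites are EGFR takes a little more thought, since an identical competitor would also block any saturable off-target binding.

Plastic could adsorb a picomolar protein in a blockable way, but the cell-free wells count at background. Albumin at 0.5% is also about 75 µM, so a micromolar addition of nanobody barely changes the total protein available to coat sticky surfaces.

The label offers another route into cells, through released indium or the chelate itself. Unlabeled nanobody would not compete with either, so their contribution must lie within the small unblocked remainder. Indium-DTPA is hydrophilic and has little tendency to enter membranes anyway. Fluid uptake is likewise unblockable, and cells drink far too little in an hour to collect a quarter of the medium.

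That leaves a second cellular binding partner. 7D12 is an established EGFR binder and has no Fc region to engage Fc receptors, while A431 cells carry around two million EGFR molecules each. For illustration, a million cells in a milliliter would provide about 3 nM receptor. With an affinity near 10 nM, the bound fraction would be 3 divided by 13, close to the observed quarter. EGFR alone thus accounts comfortably for the magnitude, whereas a rival site would need a similarly exceptional combination of abundance and affinity, which nothing here suggests. A micromolar competitor is about a hundred times the dissociation constant and should block approximately 99%, also as observed. Internalization at 37 °C does not upset this, because receptor-mediated uptake begins with the same binding event.

I conclude with high confidence that nearly all the cell-associated activity, roughly a quarter of the input less the small blocked-well value, is EGFR-specific. The batch can proceed to the spheroid studies.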